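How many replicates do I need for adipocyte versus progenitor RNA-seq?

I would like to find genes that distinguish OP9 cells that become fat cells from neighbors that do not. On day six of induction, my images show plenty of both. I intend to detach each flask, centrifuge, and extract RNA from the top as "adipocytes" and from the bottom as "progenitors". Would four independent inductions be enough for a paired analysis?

Best answer: Adipocytes made in culture may sink or float, and the difference remains unexplained. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can give floaters, but expect your day-six OP9 pellet to contain all stages, roughly 7–40 µm, many exceeding 35 µm. No number of replicates fixes mislabeled samples.

That expectation rests on qualitative evidence, so examine both fractions for nucleated, lipid-rich cells before extracting. Collect and wash a floating layer if there is one. Otherwise, separate large from small cells gently, perhaps on a micropillar array, and confirm droplet morphology. Four pairs is then a reasonable start.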